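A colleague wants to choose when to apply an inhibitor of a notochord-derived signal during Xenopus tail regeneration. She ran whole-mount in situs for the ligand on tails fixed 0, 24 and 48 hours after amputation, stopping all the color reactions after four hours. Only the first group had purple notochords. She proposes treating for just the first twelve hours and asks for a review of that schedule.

The schedule rests on negatives that may be false. Reagents enter a freshly cut notochord easily, but wound epithelium seals it within a day, so continuing expression can go unseen. Before choosing a window, repeat the staining with conditions tuned on healed stumps. Give them 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole, alongside sense controls. If specific signal appears at 48 hours, twelve hours of treatment would miss part of the expression period. Confirm any remaining blank by hybridizing on sections.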